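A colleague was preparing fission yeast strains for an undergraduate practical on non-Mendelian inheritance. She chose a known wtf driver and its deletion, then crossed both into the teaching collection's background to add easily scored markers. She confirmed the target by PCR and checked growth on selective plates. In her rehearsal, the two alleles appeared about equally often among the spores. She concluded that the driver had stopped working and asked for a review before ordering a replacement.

Her checks establish the markers and the presence of the gene, but they do not establish that it is inactive. During strain construction, a paralog could have acquired driver sequence through gene conversion and become an antidote. If both parents inherited it, every spore could be protected while the driver worked normally. A common background does not rule this out, although the frequency of such events is unknown.

She should return to the two stocks she actually mated. After ranking paralogs by protein similarity to the poison, she should amplify the closest, especially antidote-only ones, along with the target locus. The primers must sit in unique flanking DNA, and the entire genes need Sanger sequencing because substitutions leave band sizes unchanged. Aligning each allele with its reference, the other parent and the driver will reveal copied last-exon tracts or changed repeat counts.

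If she finds a suspect, she should delete it in both parents and repeat the cross alongside the original pair. Restored drive would confirm suppression. If drive remains absent, she should test a single integrated copy in a divergent isolate against an empty-vector control before giving up on the gene.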